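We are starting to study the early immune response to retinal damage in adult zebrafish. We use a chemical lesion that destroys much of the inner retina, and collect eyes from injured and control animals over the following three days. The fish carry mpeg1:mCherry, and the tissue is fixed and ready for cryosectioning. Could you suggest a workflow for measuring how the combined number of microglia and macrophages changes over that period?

The usual approach is to count mCherry-positive cells, but that selectively undercounts freshly injured retina. Nearly all leukocytes carry the signal in controls, whereas many apparent macrophages lack it at 24–72 hours. Validation on healthy tissue therefore conceals the loss. Base your numbers on L-plastin, with no requirement for reporter signal.

1. Cut sections at 5 µm and save their neighbours for identity checks.
2. Block for 30 minutes with 20% goat serum. Incubate overnight with titrated rabbit anti-zebrafish L-plastin, then for one hour with a green or far-red secondary, and add DAPI. Watch for red photoreceptor autofluorescence.
3. Take three or four non-adjacent sections from each animal. Mark the region from the base of the outer nuclear layer to the base of the ganglion cell layer, using the limit of dense DAPI where that layer is gone.
4. Score all intact nuclei with L-plastin-positive cytoplasm around them, including cells with no mCherry. Omit pyknotic nuclei that have been engulfed.
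5. Convert to cells per 100 µm using 100 × count / length in µm along the outer nuclear layer's base. Swelling and thinning make densities per area unreliable.
6. At every time point, stain for Mpx, on a neighbouring section if both antibodies are rabbit. Expect very few neutrophils.
7. Examine H&E sections at each time too. Macrophages look irregular and contain vacuoles and debris, while neutrophils have banded or segmented nuclei. Ramified microglia will be hard to see.

When macrophage morphology dominates and neutrophils are rare, report the count as approximate microglia plus macrophages. Otherwise, subtract the neutrophil density or report total leukocytes.

Support for this approach comes from a single lesion model, without lineage tracing or lymphocyte markers. Check the gap in your own tissue by calculating 1 − (double-positive / L-plastin-positive cells) at each time, but do not interpret reporter status as separating resident from recruited cells.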